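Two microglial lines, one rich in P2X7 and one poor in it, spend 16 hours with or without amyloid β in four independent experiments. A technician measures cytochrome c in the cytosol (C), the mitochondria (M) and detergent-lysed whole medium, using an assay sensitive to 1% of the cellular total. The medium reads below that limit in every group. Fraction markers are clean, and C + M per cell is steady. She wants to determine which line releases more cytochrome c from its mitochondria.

**1. When would measurements confined to the cells understate release?**

They fall short when released cytochrome c goes on to leave the cell. Microglia appear able to export it in microvesicles over many hours, with loading linked to P2X7. Unequal export can distort a comparison, which then calls for measuring mitochondrial loss against untreated controls and collecting the vesicles.

**2. Is that happening in these cultures?**

It is not happening to any extent that matters. Whole medium includes any vesicles, and detergent exposes their contents, yet a sensitive assay found no cytochrome c there in any group. The steady cellular total agrees, so what left the mitochondria is still in the cytosol.

**3. How should she analyze her data?**

She should use the ordinary cytosolic percentage, 100 × C/(C + M), with both fractions expressed per cell. Within each experiment, she subtracts each line's untreated percentage from its treated percentage. She then reports the difference between those increases, with a confidence interval across the four experiments. The line with the reliably larger increase releases more.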